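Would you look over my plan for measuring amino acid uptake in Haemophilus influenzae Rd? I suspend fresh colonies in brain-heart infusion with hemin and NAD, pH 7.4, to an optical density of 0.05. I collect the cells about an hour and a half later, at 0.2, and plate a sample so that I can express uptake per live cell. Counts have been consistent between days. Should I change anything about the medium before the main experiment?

Keep your broth at pH 7.4. Starting pH becomes a concern when cultures sit overnight in their own acidic waste. For an 18-hour harvest, you would compare starts up to pH 9.0 by viable count, expecting about four times more survivors there than at 7.5.

You collect after only two doublings, while the cells are still growing and little acid has accumulated, so that problem does not arise. Supplement the broth freshly, harvest at the same density each time, and normalize uptake to your plate counts as planned.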